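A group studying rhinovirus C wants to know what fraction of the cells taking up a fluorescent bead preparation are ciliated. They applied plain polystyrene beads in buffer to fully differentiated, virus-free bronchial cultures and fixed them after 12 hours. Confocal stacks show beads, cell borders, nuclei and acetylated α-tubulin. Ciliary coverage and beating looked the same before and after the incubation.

Suppose that B cells contain beads, C of them are ciliated, and a fraction q of those have lost their tufts. Counting tufts gives T = C(1 − q), so T/B underestimates C/B whenever q is appreciable.

Rhinovirus C infection can raise q by dispersing apical tubulin, and identity then needs FOXJ1. Reports of that effect are mixed, so check both markers whenever you infect.

These mature cultures received no virus and kept their cilia. Thus q is approximately zero and T approximates C. Count tufted bead-containing cells as usual and report T/B.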